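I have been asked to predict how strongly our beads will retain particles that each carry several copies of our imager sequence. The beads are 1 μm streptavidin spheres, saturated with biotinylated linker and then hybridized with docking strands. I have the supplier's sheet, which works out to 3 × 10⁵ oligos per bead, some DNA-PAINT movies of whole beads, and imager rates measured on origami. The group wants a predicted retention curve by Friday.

My curve depends on how many partners a particle can reach, so I need that number first. The sheet is tempting, but beads made this way can offer imagers a thousandth of their capacity, just hundreds of sites. Using it could predict multivalent contacts where neighboring sites are too far apart.

I will check that the movies used HILO and astigmatism, with n = k_on × c × t near one. Then I will isolate each bead with DBSCAN and merge consecutive localizations into events, splitting groups farther apart than the mean lateral uncertainty. Some sites get missed and others revisited, so I will simulate event totals E for various site numbers N, using our on- and off-rates, and read off each bead's N. It should be near E/n.

Half a movie and another imager concentration should give the same answer, and noncomplementary beads should give far fewer events. The shortfall is documented for only one product, so my own distribution goes into the model, with the same on-rate. Bulky particles may reach fewer sites still.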